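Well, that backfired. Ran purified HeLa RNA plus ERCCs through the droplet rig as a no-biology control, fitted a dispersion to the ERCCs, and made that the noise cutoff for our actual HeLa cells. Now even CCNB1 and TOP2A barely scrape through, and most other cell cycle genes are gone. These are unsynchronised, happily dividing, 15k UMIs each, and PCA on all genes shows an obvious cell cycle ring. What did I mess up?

Your cells are fine, and the cutoff is too high, most likely because it came from the ERCCs. In droplets they can be much noisier than endogenous genes, whose technical noise is nearly Poisson once each droplet's total count is accounted for. Free RNA input varies with droplet volume and flow, whereas a cell delivers its RNA whole. ERCCs also have short poly(A) tails and are captured differently from mRNA, though the cause of their extra noise is unsettled. Cell cycle genes often vary only a few fold, so a modestly inflated floor wipes them out.

This may not hold on every rig, and the quickest test is already in your control run. Apply the same cutoff to its HeLa transcripts, and plot squared CV against mean for those and the ERCCs, processed identically, with the Poisson expectation overlaid (1/mean for raw counts at equal depth). If the HeLa genes hug that line and the ERCCs sit above it, the spikes were the wrong yardstick.

If both sit high, suspect normalisation or barcode calling. Recheck with each droplet's total endogenous UMIs as an offset, so differences in droplet size and bead efficiency don't count as dispersion. Every bead sees RNA in that control, so also trim the low-count barcodes and unusually large totals. If both sit near Poisson, look at how you transferred the cutoff. A single CV or variance-to-mean threshold won't carry across expression levels and depths, and "dispersion" means different things in different packages.

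For the next pass, I'd drop the ERCCs and calculate the baseline instead of fitting it. Use analytic Pearson residuals on the cells' raw endogenous counts, with theta fixed around 100, which is nearly Poisson. Rank by residual variance and take the top 1,000 to 2,000 genes. In R, scran's modelGeneVarByPoisson does a similar job. Expect abundant genes in real cells to exceed the baseline, and don't refit to remove that excess, since it includes your biology. If you want a measured floor, use the control's HeLa genes at matched depth, treating it as a lower bound because purified RNA skips lysis.

CCNB1, TOP2A, UBE2C and PLK1 should return near the top, and the ring should survive on the selected genes. The same analysis of the control should show no ring, which gives you the reassurance you ran it for.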